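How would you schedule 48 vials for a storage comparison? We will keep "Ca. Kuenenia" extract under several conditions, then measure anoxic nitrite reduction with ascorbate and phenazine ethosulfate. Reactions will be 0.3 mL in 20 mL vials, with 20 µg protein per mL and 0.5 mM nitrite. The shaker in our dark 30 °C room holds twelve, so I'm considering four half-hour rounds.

Best answer: Your whole timetable is built around a device whose benefit is assumed. Faster gas exchange helps only if exchange limits the rate, and the means of achieving it may have costs that the transport argument never considers.

In this assay a generous headspace helps, probably by drawing off NO, but shaking has been observed to reduce activity. The reason is unknown and the evidence sparse. Even at the full rate, half an hour removes only about 5% of your nitrite. Shrink that further and real differences between storage conditions could disappear into pipetting error.

Leave out the shaker, and the twelve-vial limit goes with it. Stand all 48 on a shelf in the warm room, with enzyme-free blanks among them. Stagger the nitrite additions to match your sampling pace, interleaving the storage conditions. Sample each at the start and hourly for three hours, by which time fully active extract should have used about 150 µM. Keep the vials still between samples, and compare the blank-corrected linear slopes.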